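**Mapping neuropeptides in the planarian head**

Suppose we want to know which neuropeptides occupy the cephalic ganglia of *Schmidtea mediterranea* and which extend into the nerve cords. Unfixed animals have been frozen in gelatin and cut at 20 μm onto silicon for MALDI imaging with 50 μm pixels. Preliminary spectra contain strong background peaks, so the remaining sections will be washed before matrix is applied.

Dry the washed sections with supercritical CO₂. Under nitrogen or in a desiccator, they can crack enough to distort even a 50 μm map, probably through capillary stress.

Wash for 10 s in ice-cold 150 mM ammonium acetate and 30 s in pure isopropanol. Transfer them, still wet, into isopropanol in a critical point dryer. Fill with liquid CO₂, purge for 4 min, hold above 1200 psi and 31 °C for 4 min, and depressurize slowly while warm. Neuropeptides remain detectable and localized. The evidence is qualitative, so compare photographs taken before washing and after drying.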